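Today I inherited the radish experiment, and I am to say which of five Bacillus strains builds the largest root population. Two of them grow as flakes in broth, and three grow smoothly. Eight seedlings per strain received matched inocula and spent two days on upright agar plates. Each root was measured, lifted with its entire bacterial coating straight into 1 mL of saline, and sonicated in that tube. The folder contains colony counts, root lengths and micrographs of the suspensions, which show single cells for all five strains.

My default is to rank by colony-forming units (CFU) per millimeter, and its weakness is that it counts only what reaches the tube. When roots are pulled from liquid and rinsed, a flake-forming strain can shed most of a thick biofilm and look mediocre. In that case I would want photographs from before and after a gentle rinse, plus a test of spread to an uninoculated seedling.

Where could cells have been thrown away here, though? These roots went from agar to saline with their coating, and nobody rinsed them. Anything that fell off in the tube stayed in the sample. The micrographs also settle whether surviving clumps or chains could have depressed the counts.

So I will use the default. I will calculate CFU/mm as colonies × dilution factor × 1 mL ÷ (mL plated × root length in mm), take logs, and compare strain means with each seedling as one replicate. No extra experiment is needed. My report will describe the result as root population size on agar.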